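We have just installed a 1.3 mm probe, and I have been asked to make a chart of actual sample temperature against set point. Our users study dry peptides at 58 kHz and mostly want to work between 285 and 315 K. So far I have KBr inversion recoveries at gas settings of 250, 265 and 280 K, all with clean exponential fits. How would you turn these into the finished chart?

I would build the chart from three thermometers, with methanol as the deciding one. Clean recoveries do not guarantee accuracy, because around 300 K a bias of just 2% in T1 moves the answer by about 4 K. You could find KBr's relaxation and shift readings some 10 K apart. T1 may even follow your settings degree for degree while the sample covers only two thirds of that range, since the rotor's excess temperature can change as the gas warms.

Keep your three settings, and hold the speed at 58 kHz with the flows your users will run.

Start with KBr spinning slowly at a known temperature, T_ref, and note its ⁷⁹Br shift, δ_ref. Spin up, let each setting stabilize, and collect both peak position and recovery. After allowing for field drift, convert the position in ppm to kelvin with T = T_ref − (δ − δ_ref)/0.025. Convert T1 in seconds by numerically solving T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. That relation was calibrated for about 20–296 K, so much of your range lies beyond it.

Next comes the run you should not skip. Seal neat methanol in a rotor and repeat the series, measuring the hydroxyl-to-methyl gap Δ in ppm. Then T = 409.0 − 36.54Δ − 21.85Δ², which is good from about 180 to 330 K and unaffected by drift.

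Now ask whether the methods agree at each point and, separately, whether they agree on warmest minus coldest. If either KBr span falls within about 1–2 K of methanol's, chart the methanol values alone and list the discrepancies underneath. If all three differ, publish all three curves so that users can bracket their slopes.

Results from other facilities are inconsistent, and only this comparison will show how your probe behaves. Add a footnote that users' samples may experience extra radiofrequency heating.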